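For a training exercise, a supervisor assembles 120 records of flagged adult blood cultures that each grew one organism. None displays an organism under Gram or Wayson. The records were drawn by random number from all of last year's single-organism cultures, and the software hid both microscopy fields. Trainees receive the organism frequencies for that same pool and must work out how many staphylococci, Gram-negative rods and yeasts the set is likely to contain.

Multiply each group's frequency in last year's pool by 120. This follows from how a record entered the set.

Let p be a group's frequency and s its chance of inclusion. Its expected share is ps/Σ(ps), with the sum taken over all groups.

When inclusion requires two truly negative smears, s is the chance of escaping Gram times the chance of then escaping Wayson. It must then be estimated group by group, because it is so much higher for yeasts that they can form roughly half of such isolates.

Here, random numbers chose the records, and the readings were merely hidden. Every group has the same s, which cancels and leaves p. The expected count is thus 120p, with a standard deviation of about √[120p(1−p)], or somewhat less if the set is a large part of the pool.

Calculate this for every group and check that the expected counts total 120. A group forming 30% of the pool should contribute about 36 records, with a standard deviation near five. Yeasts need no upward adjustment.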